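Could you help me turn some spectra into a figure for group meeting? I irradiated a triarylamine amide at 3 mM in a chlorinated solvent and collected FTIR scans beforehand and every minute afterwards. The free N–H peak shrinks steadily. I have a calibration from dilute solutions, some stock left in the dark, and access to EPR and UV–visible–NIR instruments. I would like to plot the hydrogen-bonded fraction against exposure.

Spectra like yours arise through two processes. Amides can stack through hydrogen bonds, giving bands near 3290 and 1655 cm⁻¹. Light also creates radical cations, which apparently associate with neutral molecules, and these oxidised and mixed-valence species absorb near 3200 and 1566 cm⁻¹. Both processes drain the free N–H peak. Because each radical can affect several molecules, even slight oxidation can mimic substantial bonding, and subtracting the radical fraction will not fix that.

1. Convert each free N–H area A to α = 1 − A/(cℓε), where c is total concentration, ℓ is path length and ε is your integrated absorptivity for fully dissociated neutral molecules.
2. Plot the dark point as an estimate and every irradiated point as an upper bound.
3. Overlay normalised 1566 cm⁻¹, 820 nm and TEMPO-calibrated EPR traces. If N–H loss follows them, oxidation could account for it. This also checks the assignments, which have limited support.
4. Label the figure as assembly only if both stacking bands outgrow an equally aged dark control and prompt small-angle scattering agrees.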